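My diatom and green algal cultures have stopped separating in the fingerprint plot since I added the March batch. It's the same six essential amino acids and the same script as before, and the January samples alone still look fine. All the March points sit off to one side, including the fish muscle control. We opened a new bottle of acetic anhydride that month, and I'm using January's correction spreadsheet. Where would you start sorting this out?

Start with the correction spreadsheet. The new anhydride probably has a different δ13C, and the shifted fish control points to a batch effect. Mean-centring won't remove it, because the proportion of added carbon differs among amino acids.

Recalculate each amino acid's correction from standards derivatized with the March batch, using their known underivatized values. If the fish control returns to its January position, refit and carry on. If you have no March standards, derivatize some now with the new bottle under the same conditions, alongside the control.

Should an offset remain, check the reference gas calibration and reactor oxidation, then look for incomplete derivatization in the peak areas. The fallback is to rederivatize spare hydrolysates from both months together. In future, calculate corrections for every batch and record the reagent lots.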